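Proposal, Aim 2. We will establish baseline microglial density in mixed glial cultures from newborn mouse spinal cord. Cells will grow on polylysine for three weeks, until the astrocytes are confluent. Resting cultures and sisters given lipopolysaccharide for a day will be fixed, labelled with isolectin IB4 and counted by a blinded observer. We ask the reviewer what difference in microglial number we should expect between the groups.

Review. The treatment changes the state of the thing being counted, and a single label is trusted in both states. Whenever recognition depends on state, conversion from one to the other masquerades as a gain or loss. Vesicles from mouse B cells show this pattern: for unknown reasons, the marker CD81 is readily detected after one culture stimulus but not reliably after another, although vesicles are present in both.

In mixed rat cortical cultures, IB4 marks round, activated microglia brightly, while ramified ones can vanish into a background that probably comes from astrocytes. The evidence is qualitative, and mouse spinal cultures may differ. Still, I suspect that your baseline will read low and that stimulation will appear to add cells, even if none divide.

Please base totals on Iba1 or CD11b, which label both shapes, and keep IB4 for the round subset. Titrate anti-Iba1 from 1:800 on resting cultures until thin processes are clear. Then double-stain resting coverslips, score the lectin channel alone, and reveal Iba1. Calculate the fraction detected separately for round and ramified cells. If my suspicion is right, the shortfall should lie among the ramified ones. Use IB4 alone only if the counts match.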